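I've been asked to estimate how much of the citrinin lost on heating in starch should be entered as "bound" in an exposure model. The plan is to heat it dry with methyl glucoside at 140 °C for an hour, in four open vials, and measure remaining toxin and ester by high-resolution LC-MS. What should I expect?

I'd be borrowing a number from one substance to describe another. That fails whenever the two send a reactant down different paths, however alike they look.

For this pair, the mismatch is known, though its cause isn't. I expect methyl glucoside to remove citrinin and give next to no identifiable conjugate. Counting the loss as binding could inflate my entry, while counting ester would put it near zero.

I'll heat 200 µg citrinin with 100 mg soluble starch instead, then digest with 100 µL heat-stable α-amylase in 2 mL water at 95 °C for 30 minutes. Against single-ingredient controls, I expect negligible intact ester, but several isomers missing water and CO₂, at m/z 369.154 and 531.207. I'll base the entry on those, marking it as semiquantitative and probably low if calibrated against citrinin.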